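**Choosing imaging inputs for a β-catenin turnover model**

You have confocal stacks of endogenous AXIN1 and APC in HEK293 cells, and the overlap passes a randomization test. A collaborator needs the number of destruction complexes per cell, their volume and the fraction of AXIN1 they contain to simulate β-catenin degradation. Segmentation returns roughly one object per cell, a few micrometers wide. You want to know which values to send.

Sending those values could build the model around an aggregate with unknown degradative activity. Without any overexpression, HEK293's adenoviral E1B-55k gathers AXIN1, APC, DVL2 and tankyrase, typically into one 1–4 µm perinuclear body.

Its prominence varies among laboratories and position is inconclusive, so co-stain your cells for E1B-55k. Build a hole-filled 3D mask and list overlapping objects apart from other foci. Check for dispersal with two independent E1B-55k siRNAs and a control. Take model inputs from a WNT-competent line lacking E1B-55k, because masking leaves the cytoplasmic pool depleted.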